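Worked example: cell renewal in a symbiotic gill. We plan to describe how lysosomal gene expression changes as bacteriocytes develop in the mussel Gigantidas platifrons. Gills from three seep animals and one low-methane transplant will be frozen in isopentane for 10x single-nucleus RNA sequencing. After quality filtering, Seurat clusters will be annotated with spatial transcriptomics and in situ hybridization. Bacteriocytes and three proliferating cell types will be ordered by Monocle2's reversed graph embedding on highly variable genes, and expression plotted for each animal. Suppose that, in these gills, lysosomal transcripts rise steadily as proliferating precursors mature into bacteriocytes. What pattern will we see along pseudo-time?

Monocle2 places nuclei with similar expression profiles near one another and fits a branching path through them. Maturing into a bacteriocyte involves broad changes, including loss of cell cycle transcripts and gain of the machinery for housing and digesting symbionts. These should be well represented among the highly variable genes, so the main path should follow maturation. The algorithm cannot tell which end comes first, but the proliferating clusters, located by spatial transcriptomics and in situ hybridization, provide the root.

One thing to weigh is whether the transplanted mussel could distort this ordering. Low methane may alter symbiont digestion, and therefore lysosomal expression. To create a false trend, its nuclei would have to gather at one end of the path and account for the rise by themselves. Here, however, expression is plotted for each animal, and the three seep mussels each supply their own comparison of precursors with bacteriocytes. A shift in the transplant would appear as a difference in its curve and would not remove the rise within the others.

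Individual nuclei will give noisy values, with many zeros, because only a fraction of their transcripts is captured. Smoothed curves, or a combined score for genes such as cathepsins and vacuolar ATPase subunits, will show the trend most clearly. Pseudo-time measures transcriptional distance, so a steady rise in real time need not plot as a straight line, and the three proliferating types may occupy separate early branches.

We should therefore see lysosomal expression increase along pseudo-time. It will be lowest in the proliferating precursors, intermediate in differentiating cells and highest in mature bacteriocytes, with the same upward direction in each animal, although the height and slope may differ.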